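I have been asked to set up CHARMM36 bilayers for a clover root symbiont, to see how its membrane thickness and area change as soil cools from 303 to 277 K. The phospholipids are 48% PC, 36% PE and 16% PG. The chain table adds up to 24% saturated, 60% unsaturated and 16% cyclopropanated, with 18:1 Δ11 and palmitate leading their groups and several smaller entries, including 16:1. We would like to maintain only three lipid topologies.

The small entries in a chain table help keep a membrane fluid, because they vary the lengths and kink positions. If I keep only the leaders, my bilayer may become too thick and ordered in the cold. Kinks nearer mid-chain disrupt packing more, so I will compensate with oleoyl (18:1 Δ9) in place of native Δ11, and cy17:0 cis-9,10 for the rings.

I also cannot give every lipid a palmitoyl, since that turns 24% saturation into 50%. Some lipids need two kinked tails. Taking 48% POPC, 36% DOPE and 16% PG with two cy17:0 chains gives 48 saturated, 120 unsaturated and 32 cyclopropanated chains out of 200. That matches both chains and headgroups.

Results with this substitution differ between labs, so I need a full-composition reference. I will compare values and slopes of area, thickness and trans dihedral fraction across temperature, with microsecond replicates at 277 K. A bend at the cold end would signal ordering. If anyone later wants permeability, I should use the full model, because this only compensates structure.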